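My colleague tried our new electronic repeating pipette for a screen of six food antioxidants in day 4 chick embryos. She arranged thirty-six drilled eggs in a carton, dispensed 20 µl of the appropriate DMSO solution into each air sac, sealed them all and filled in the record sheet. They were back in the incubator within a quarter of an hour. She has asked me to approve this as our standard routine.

I would revise it first. However fast the pipette, the first eggs stood dosed for most of that quarter hour. Laboratory experience, though uncontrolled, links even a few upright minutes to extra deaths, probably because the floating embryo sits right below the solvent. Whichever antioxidant went first could look the most harmful. She should dispense once, seal that egg and rest it on its side immediately, leaving the paperwork and the next egg until it is down. Incubation should also be horizontal. Candling DMSO-only eggs alongside untouched ones will check the revised routine.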